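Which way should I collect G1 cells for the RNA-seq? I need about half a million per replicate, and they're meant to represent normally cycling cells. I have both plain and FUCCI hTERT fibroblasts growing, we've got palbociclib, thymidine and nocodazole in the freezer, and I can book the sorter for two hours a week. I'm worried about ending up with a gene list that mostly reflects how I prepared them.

Sort the FUCCI cells from an untreated, actively growing culture. That comes closest to normal G1, and half a million per replicate should fit your slot. Palbociclib suppresses E2F targets while cells keep enlarging, thymidine causes replication stress, and nocodazole leaves effects of mitotic arrest.

The main trap is that quiescent fibroblasts are also red, often the brightest. Harvest at 50 to 60% confluence, feed the day before, and gate live singlets that are Cdt1-positive and Geminin-negative, leaving out the brightest red tail. This misses the colorless cells just after mitosis, so describe the sample accordingly. Check the gate once on a separate Hoechst-stained aliquot, and use your plain fibroblasts to set background.

Start with about four to five million cells per replicate, roughly three or four 15 cm dishes. Filter them at two to three million per mL in PBS with 1% BSA, 1 mM EDTA and DAPI, and use a 100 µm nozzle. At 2,000 events per second with a quarter in your gate, collection takes about 17 minutes in theory, so allow 30. Keep the cells cold from harvest onward, collect into chilled medium, then spin and lyse immediately.

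To measure preparation effects, collect an all-phase live sample through the sorter and lyse a matched dish directly. Comparing those two flags handling genes, typically FOS, JUN and EGR1, while comparing G1 with the all-phase sample shows phase enrichment. Green S/G2/M cells, collected simultaneously, give a sharper contrast. Run at least three independent cultures, with every comparison represented in each session, and freeze the lysates so you can extract them together.

If the reporter line grows poorly, sort plain cells by Hoechst DNA content, accepting that G0 cells come along. If you specifically need early G1, use drug-free mitotic shake-off and replate for two to three hours, though yields are low. Ask your sequencing facility about input first, since 100,000 cells often provide plenty of RNA.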